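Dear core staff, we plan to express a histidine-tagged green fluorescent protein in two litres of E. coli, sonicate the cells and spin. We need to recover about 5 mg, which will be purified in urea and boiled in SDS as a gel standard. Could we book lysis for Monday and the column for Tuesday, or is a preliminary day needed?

A bright supernatant can hold more than dissolved protein, and a mixed total overstates any one part, much as calipers on a mouse's cheek count muscle as tumor. Fluorescent proteins can glow while aggregated, and sonication can lift them into the supernatant, probably in fragments. Labs differ on this, so anyone ranking solubility should check it against extraction in mild B-PER detergent without sonication.

That error, however, needs someone to interpret the supernatant as solubility. You only want to recover protein, and you will unfold it anyway, so dispersed aggregate is usable yield. Sonication suits that purpose, and no preliminary day is needed. Sonicate on ice and spin on Monday, keep the supernatant cold, and run your column in urea on Tuesday.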